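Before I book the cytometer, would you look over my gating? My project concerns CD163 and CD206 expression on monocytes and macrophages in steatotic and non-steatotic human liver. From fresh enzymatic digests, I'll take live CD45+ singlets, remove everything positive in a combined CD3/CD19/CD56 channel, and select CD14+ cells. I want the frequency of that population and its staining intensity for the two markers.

Your gating fits your question. The dump that causes problems in human liver is one containing CD14 in a panel meant to count CD8 T cells. Some of those T cells really carry CD14 and produce cytokines strongly, so they get thrown away. Their frequency varies with the donor and between labs, and anyone studying them should stain CD14 separately and check their own tissue.

You are after monocytes and macrophages, and your dump contains CD3. The CD14-bearing T cells are CD3-positive, so it removes them before they can be mistaken for myeloid cells, which is just what you need.

Block Fc receptors before staining, and draw a scatter gate wide enough for large, granular macrophages. Take live CD45+ singlets, exclude the CD3/CD19/CD56-positive events, and gate on CD14. Use fluorescence-minus-one controls to place the CD163 and CD206 boundaries, and hold instrument settings constant so that intensities are comparable between livers. Keep the lineage dump as it is and book your session.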